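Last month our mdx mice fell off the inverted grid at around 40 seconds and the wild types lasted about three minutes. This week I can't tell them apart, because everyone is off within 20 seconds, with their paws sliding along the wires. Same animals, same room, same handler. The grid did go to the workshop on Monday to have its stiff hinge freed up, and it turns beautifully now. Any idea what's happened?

My bet is that lubricant from the hinge has got onto the wires. Sliding paws in both genotypes point to lost friction, and spray oil travels easily. Wipe the mesh with white tissue and look for a greasy or grey smear, then try a few rested wild types on an untouched grid or cage lid. If they hang normally, the grid is at fault, even if the tissue looks clean, since silicone leaves little trace.

1. Ask the workshop what they applied, and whether they also polished or replaced the mesh.
2. Scrub the mesh and frame with hot water and degreasing detergent, rinse, wipe with isopropanol and dry fully. Your usual 70% ethanol wipe removes oil poorly.
3. Clean excess lubricant out of the hinge, or it will creep back as you invert the grid.
4. If paws still slide, fit new mesh of the same wire diameter and spacing. Silicone can be very stubborn, and washing won't undo polishing.

Once a few wild types are back near three minutes, retest the cohort after two or three days of rest. Turn the grid at your old speed, because a freer hinge makes it easy to flick mice loose. Exclude all runs since Monday as an equipment fault, and detach the mesh before any future workshop visits if you can.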